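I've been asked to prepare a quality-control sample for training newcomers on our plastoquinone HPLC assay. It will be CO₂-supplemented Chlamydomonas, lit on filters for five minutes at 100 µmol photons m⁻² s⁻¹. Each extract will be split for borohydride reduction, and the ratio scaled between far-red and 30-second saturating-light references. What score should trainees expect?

Beginners will recover uneven amounts from the filters, but that cancels in a ratio of two aliquots from one extract.

What bothers me is that the sample gets minutes to respond and its standard gets seconds. However hard I drive a system briefly, I only fill the part that is readily accessible. A gentler, longer push may reach further.

With plastoquinone, the extra probably comes from exchange with storage pools. In this alga the references sit near one-fifth and one-half reduced, while five minutes of growth light can give two-thirds. That would score around 160%. If I wrote "must fall between 0 and 100%" on the sheet, I could fail people for doing the assay correctly.

The sheet must therefore say that the saturating reference is not a maximum, even when a DBMIB control matches it. Trainees will first record the reduced fraction of total plastoquinone, which is the untreated plastoquinol signal over the signal after 5 mM NaBH₄, for the sample and both references. I'll give two-thirds as a provisional target until I have measured our own strain. The scaled score goes in the last column, headed "index, can exceed 100%".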